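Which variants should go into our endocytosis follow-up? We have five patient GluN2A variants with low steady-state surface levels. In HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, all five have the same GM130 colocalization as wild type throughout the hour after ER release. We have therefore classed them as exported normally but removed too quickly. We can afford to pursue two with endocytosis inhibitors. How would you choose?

Reopen that classification first. Wild-type GluN1/GluN2A can be delivered to the surface with no measurable gain in GM130 overlap, so a variant stuck in the ER could match it perfectly. Results on this differ across labs, so look at whether your own wild type ever exceeds its starting value. GluN1/GluN3A, compared at 0 and 30 minutes, will show whether your imaging can detect accumulation.

Then sort the variants by fresh surface delivery. Incubate with or without 1 µM release ligand for 60 minutes, fix for seven minutes with 4% paraformaldehyde, stain nonpermeabilized cells for mNeonGreen in a separate color, and refix. Take background-subtracted stain over native fluorescence for 50 or more whole cells per condition from several transfections. Normalize to released wild type and fit the logs with variant and ligand as factors.

A deficit resembling the steady-state deficit points toward early trafficking. Variants with nearly normal delivery despite low steady-state levels are your best endocytosis candidates. Confirm those by antibody uptake, since surface signal reflects both arrival and removal.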